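A haematologist would naturally assume that fewer cells bearing the stem cell marker CD201 means fewer stem cells. Yet hours after an inflammatory challenge, mice retain these cells, which simply display less CD201. When an insult erases an identifying signal, the responding cells get miscounted.

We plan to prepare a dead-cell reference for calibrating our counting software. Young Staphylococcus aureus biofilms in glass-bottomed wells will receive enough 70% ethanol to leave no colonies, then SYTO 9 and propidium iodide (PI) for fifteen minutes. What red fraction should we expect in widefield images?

This reference assumes that killing spares PI's nucleic acid target. If that disappears, as CD201 does, the red fraction could fall short of 100%, tempting us to adjust sound thresholds.

The missed cells can look live because SYTO 9 also holds to their perimeter, undisplaced by PI. Apparently emptied cells become rings that blur into green dots. This is not seen in every laboratory, so check before calibrating.

1. Read red as minimum damage and green as maximum survival, unless extracellular PI staining is substantial.
2. Inspect the green cells by structured illumination in separate channels, alongside untreated cells.
3. Record hollow, PI-negative rings as damaged, and do not shift thresholds to force them red.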